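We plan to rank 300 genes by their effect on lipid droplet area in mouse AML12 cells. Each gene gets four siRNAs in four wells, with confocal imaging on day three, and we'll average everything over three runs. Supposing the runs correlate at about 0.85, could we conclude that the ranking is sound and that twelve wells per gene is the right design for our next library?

All twelve readings come from the same four reagents and end up as one number. Any error belonging to a reagent returns each time you use it, so agreement between runs can't reveal it. Averaging different reagents does reduce it, but that needn't require measuring them apart.

Your 0.85 would therefore show consistent handling, with off-target silencing repeating as faithfully as the intended knockdown. It would overstate the list's reliability, and wouldn't show that twelve wells beat two.

In HeLa, four siRNAs sharing a well can score genes at least as reproducibly as their separate average, probably because each one's off-target activity is diluted. Reports conflict, and for AML12 this is only a suspicion. Before adopting a design, screen a subset as singles and as equal pools, both at 20 nM total and both twice. Correlate each set of gene scores with the mean of another vendor's independent siRNAs, and bootstrap the difference over genes. Without a clear win for singles, run the library as duplicate pools, and use the savings to test your leading genes with different sequences.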